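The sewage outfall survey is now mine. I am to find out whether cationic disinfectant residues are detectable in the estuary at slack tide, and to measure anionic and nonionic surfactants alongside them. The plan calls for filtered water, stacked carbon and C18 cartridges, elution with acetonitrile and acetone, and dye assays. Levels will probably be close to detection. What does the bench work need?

Two cartridges means two eluates, and I must resist tipping them together. In some estuarine water, pooling before drying lowers all three surfactant readings and can leave cationics undetected, which here could pass for a clean outfall. I will dry each eluate alone, redissolve it in about 4 mL of water, and run all three assays on each. Then I will add the blank-corrected results by class. Sewage is likely to bring anionics, which can still mask cationics, so wherever I find them I will report the disinfectant total as a minimum.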